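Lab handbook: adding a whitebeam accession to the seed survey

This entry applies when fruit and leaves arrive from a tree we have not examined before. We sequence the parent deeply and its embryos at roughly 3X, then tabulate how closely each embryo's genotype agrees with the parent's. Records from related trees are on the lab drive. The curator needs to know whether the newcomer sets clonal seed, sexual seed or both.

1. Sequence one to three separate maternal libraries alongside the embryos at 3X, because some trees mismatch themselves enough to imitate outcrossing.
2. Score these against the deep genotype and plot them beside earlier trees' replicates. Shared ploidy, coverage and kit do not guarantee a shared baseline.
3. Reuse existing cutoffs only if the replicates agree. Otherwise, fit separate fifth-percentile cutoffs, since embryos resembling their mother's replicates show no evidence of paternal alleles.
4. Leave wholly failing families unclassified until replicates are available, and check unusual ones by flow cytometry, because a few replicates give uncertain cutoffs.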